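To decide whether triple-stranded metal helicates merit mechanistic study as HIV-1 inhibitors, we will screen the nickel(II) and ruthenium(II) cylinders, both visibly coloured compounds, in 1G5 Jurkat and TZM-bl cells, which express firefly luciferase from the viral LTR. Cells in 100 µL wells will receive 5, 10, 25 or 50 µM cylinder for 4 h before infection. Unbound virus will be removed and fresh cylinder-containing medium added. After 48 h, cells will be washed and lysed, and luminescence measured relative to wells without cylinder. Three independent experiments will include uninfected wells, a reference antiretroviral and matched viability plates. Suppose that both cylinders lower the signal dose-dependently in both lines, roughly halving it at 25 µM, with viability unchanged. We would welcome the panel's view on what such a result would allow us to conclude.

Coloured complexes could absorb luciferase light, so the amount reaching the lysate matters. Halving the signal requires an effective absorbance of about 0.3. With a rough extinction coefficient of 10,000 per molar per centimetre at the emission wavelengths and a 3 mm path, that takes about 100 µM cylinder. A well dosed at 25 µM holds only 2.5 nmol, and washing discards most of it. Even 10% retention, lysed in 100 µL, gives 2.5 µM and roughly 2% attenuation. Absorption is therefore an implausible explanation.

Both lines also share a reporter, so direct luciferase inhibition or generally reduced expression could affect both. Enzyme inhibition would require considerable potency after washing and dilution. Reduced expression is conceivable for nucleic-acid-binding cations, but unchanged viability over 48 hours argues against a broad shutdown large enough to halve output. Neither is the leading explanation, and both can be checked during follow-up by spiking infected-cell lysate and testing a constitutive reporter.

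The result would support the conclusion that both cylinders reduce HIV-1 infection-dependent LTR reporter expression in two cell backgrounds, with half-maximal inhibition near 25 µM and no detectable toxicity at those doses. That is modest but credible evidence of antiviral activity and justifies mechanistic study. It does not identify the target, since compound is present before and after infection, and inhibition anywhere from entry to Tat transactivation would lower the signal. Time-of-addition experiments and a p24 or infectious-yield measurement are the sensible next steps.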